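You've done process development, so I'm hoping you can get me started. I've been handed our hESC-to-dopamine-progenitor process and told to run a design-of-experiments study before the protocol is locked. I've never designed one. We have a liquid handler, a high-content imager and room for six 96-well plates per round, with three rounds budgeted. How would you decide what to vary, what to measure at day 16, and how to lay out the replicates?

Use the three rounds to screen, optimise and confirm, aiming for settings that tolerate everyday variation.

1. Choose about seven factors. I'd take CHIR dose, CHIR duration, SHH agonist dose, SHH agonist duration, seeding density, FGF8b start day and LDN dose. Bracket current settings by roughly 25% for CHIR, twofold for other doses, 30% for density and two days for timings. Go wider for agonist duration, stopping purmorphamine around day 7 versus day 16, since in some recipes early withdrawal limits EN1 even with FOXA2 and LMX1A widespread.
2. Make the percentage of FOXA2/LMX1A/EN1 triple-positive cells your main response, with positive cells per well alongside. Stain sister plates for OTX2, PAX6 and OCT4 to catch wrong fates, and set pass limits beforehand.
3. Screen with a custom (D-optimal) design of about 40 conditions, set to estimate main effects and pairwise interactions. JMP or Design-Expert will generate it.
4. Put every condition on each plate, randomised within the inner 60 wells, with six current-protocol wells and staining controls. Fill the edges with PBS. Run three independent thaws with two plates each, one per staining panel. Analyse thaw as a block, since wells from one suspension are only technical replicates.
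5. In round two, map the three or four influential factors with a central composite design.
6. In round three, confirm a setting in the middle of the passing region, including your production vessel, and mature some cells to check TH yield.

Before starting, rehearse the liquid handler with dye and check that you can segment day 16 nuclei. These cultures get dense, so you may need to replate them as a monolayer for counting.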